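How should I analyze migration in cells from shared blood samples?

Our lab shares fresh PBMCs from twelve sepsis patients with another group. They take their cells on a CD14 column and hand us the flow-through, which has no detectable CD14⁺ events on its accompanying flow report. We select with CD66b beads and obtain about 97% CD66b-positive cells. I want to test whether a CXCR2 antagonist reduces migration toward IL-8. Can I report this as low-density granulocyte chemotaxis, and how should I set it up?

Yes, that description fits. The label becomes doubtful when CD66b beads are applied to whole PBMCs from septic patients, because CD14⁺ monocytic cells with a little CD66b can be captured and counted toward purity. Your starting material has already lost its CD14⁺ cells, as the flow report confirms. You can use your purity figure and run a conventional paired assay.

1. Count the cells and check viability immediately after selection. Keep the interval from blood draw to assay similar across patients, since granulocytes deteriorate quickly.
2. Split each preparation between antagonist and vehicle. Match cell density, solvent concentration and preincubation time.
3. Load equal numbers onto inserts with 3 µm pores. For each treatment, provide lower wells with medium alone and with IL-8, ideally in triplicate. Keep the antagonist or vehicle at the same concentration in both chambers.
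4. Incubate at 37 °C for a fixed period. About an hour is a reasonable starting point, which you can refine in a pilot.
5. Recover the cells from the lower wells and count them using counting beads. Count an input aliquot in the same way.
6. Check viability in parallel treated wells, so that toxicity is not mistaken for inhibition.
7. Calculate percent migration as 100 × migrated cells / input cells. Subtract the corresponding medium-only value to obtain the response to IL-8.
8. Average the technical replicates, then compare antagonist with vehicle within patients. A paired t-test is suitable if the differences are roughly normal. Your sample size is twelve, however many wells you run.

Show each patient's pair of values, along with the mean difference and its confidence interval. In the methods, give the density separation, CD14 column and CD66b selection in order, together with purity and viability. You do not need any further purification for this question.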